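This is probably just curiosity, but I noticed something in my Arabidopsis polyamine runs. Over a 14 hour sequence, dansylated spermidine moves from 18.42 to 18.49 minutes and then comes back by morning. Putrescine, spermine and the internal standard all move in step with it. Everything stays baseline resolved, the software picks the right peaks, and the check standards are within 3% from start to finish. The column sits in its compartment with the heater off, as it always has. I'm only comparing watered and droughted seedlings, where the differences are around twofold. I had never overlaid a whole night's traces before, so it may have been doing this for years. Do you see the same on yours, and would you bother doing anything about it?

I wouldn't change anything. A shift of 0.07 minutes is about 0.4%, which is entirely ordinary for an unheated column. The room most likely cools overnight, increasing retention slightly, then warms again by morning, which explains why everything moves together and comes back.

With resolved peaks, correct assignments and check standards within 3%, it has no bearing on a twofold difference. Just intersperse watered and droughted samples in the sequence, as is good practice anyway.

If seasonal swings ever push peaks towards the edges of their windows, set the heater to 30 °C between studies and update the retention times.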